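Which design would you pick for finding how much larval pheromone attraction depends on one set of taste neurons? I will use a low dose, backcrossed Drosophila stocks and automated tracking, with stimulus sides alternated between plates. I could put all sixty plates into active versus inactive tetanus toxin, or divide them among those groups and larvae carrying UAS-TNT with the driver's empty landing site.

Best answer: Most people would ask about side bias, but alternating the stimulus takes care of that. I would look at your first design's lack of any group spared the intervention. A disabled version of a reagent can still push the outcome the same way as the working version, narrowing the gap. In some leukaemia lines, the "inactive" analogue of the inhibitor IPA-3 even kills more cells than the inhibitor, and nobody knows why.

Your analogue is the inactive toxin. If it weakens attraction, you will understate both the normal response and the total deficit.

Pick the second design. Inactive-toxin larvae can fall between non-expressing and silenced ones, so their score is a possible underestimate of normal. Run twenty plates per group together, adding driver-only larvae on extra plates, if you can, to check for GAL4 effects. Report the empty-site mean as normal attraction, and estimate all three differences among the main groups with Tukey intervals. With comparable expression, credit synaptic block with just the gap between inactive and active toxin.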